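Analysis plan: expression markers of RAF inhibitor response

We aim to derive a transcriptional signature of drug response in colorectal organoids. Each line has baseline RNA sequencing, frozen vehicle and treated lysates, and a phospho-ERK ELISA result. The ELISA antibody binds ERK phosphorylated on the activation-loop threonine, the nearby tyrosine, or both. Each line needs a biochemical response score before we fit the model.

These ELISA readings arise from singly and doubly phosphorylated ERK together, so a rise in one can conceal a fall in the other and mislabel a responder. We will therefore digest the lysates, keeping both sites on one peptide, and spike in equal heavy standards for each form. The same antibody will capture the peptides for mass spectrometry, where the forms lie 79.97 Da apart. Each form's treated endogenous/standard ratio will be divided by its vehicle ratio, then by the total-ERK fold change. We will model the two forms separately.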